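In a selection for self-cleaving DNA, a urea gel is meant to separate shortened catalysts from intact strands. Carried-over salt, however, lets some intact guanine-rich strands fold tightly and run with the product, so they are harvested as catalysts. Whenever position stands in for a reaction, anything reaching that position by another route gets counted.

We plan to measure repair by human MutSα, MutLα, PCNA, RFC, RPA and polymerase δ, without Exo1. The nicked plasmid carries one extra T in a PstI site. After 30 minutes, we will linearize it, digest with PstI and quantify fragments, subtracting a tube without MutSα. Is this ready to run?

Not yet, because unrepaired DNA may reach the product position too. PstI nicks the insertion-free strand of a +T site. With yeast proteins, an Mlh1-Pms1 nick opposite, within about five nucleotides, usually completes the break. Suspect the same of human MutLα, and hence inflated repair. Unlike folded strands, these molecules are really broken, so rerunning the band won't expose them. Amend the plan as follows.

1. Digest supercoiled substrate with PstI alone. Nicked circles reveal single-strand cutting.
2. Omit only polymerase from the background tube, retaining MutSα and everything else that supports nicking. Subtract its percent cleaved and report both values.
3. Check once with endonuclease-dead MutLα, which should remove background caused by nicking.
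4. Stop subtracting the tube without MutSα. It should lack the nicks, and in yeast this omission can increase strand displacement and overstate background, although human proteins may differ.
5. Test mispair dependence with the human counterpart of mispair-binding-defective Msh2-Msh6(F337A).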